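Picture memory tests aim to measure whether people notice small changes. Calling a lookalike image "new" earns a point, but people also say "new" when they cannot recall the original, so forgettable pictures can seem well discriminated. When two routes lead to one score, a surplus of either is easily mistaken for the other.

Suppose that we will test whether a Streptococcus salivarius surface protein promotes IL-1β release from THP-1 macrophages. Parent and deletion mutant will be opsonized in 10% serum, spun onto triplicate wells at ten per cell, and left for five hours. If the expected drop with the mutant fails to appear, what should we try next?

This outcome also has two possible routes, and a gain in one can cancel a loss in the other. Activity per bacterium corresponds to noticing the change, and heavier ingestion to forgetting. A more readily ingested mutant might thus make an active protein look idle.

Next, measure intracellular dose, which equal multiplicity does not fix. Allow 30 minutes of uptake, apply antibiotic for an hour, then wash, lyse and plate. Record uptake and IL-1β with and without opsonization, since coating alone can depress release. Whereas forgetting is known to feed the memory score, ingestion only sometimes drives IL-1β. Accept it as the explanation only with support from a verified cytochalasin D block in both strains, or from a comparison at matched loads.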